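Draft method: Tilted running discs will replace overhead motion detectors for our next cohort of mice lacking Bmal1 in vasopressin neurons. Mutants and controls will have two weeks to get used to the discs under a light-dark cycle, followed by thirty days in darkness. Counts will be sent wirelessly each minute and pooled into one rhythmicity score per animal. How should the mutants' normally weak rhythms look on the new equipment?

Comments: Unfamiliarity with the discs is the obvious concern, and the fortnight of habituation answers it.

However, swapping the device also swaps the behaviour being sampled. With a clock that only just keeps time, one activity can stay organised while another gradually falls apart.

Discs measure voluntary running, so upright wheels are a closer guide than your detectors. If running breaks down partway through, a pooled score could pass animals on their opening days and overstate persistence.

On wheels, most of these mutants can turn arrhythmic after 10–20 days of darkness, despite usually keeping a weak rhythm in general movement. So don't count on sharper rhythms from discs. Late loss is plausible but unproven, particularly as the wheel effect has no known mechanism and mixed support from other groups. These changes should show whether it occurs.

1. Leave the overhead detectors running, and keep some mutants without discs.
2. Replace the pooled score with chi-square periodograms for days 1–10 and 21–30.
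3. Verify that controls pass both windows and that late disc counts are sufficient.
4. Tabulate the proportion rhythmic by device, housing and window.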